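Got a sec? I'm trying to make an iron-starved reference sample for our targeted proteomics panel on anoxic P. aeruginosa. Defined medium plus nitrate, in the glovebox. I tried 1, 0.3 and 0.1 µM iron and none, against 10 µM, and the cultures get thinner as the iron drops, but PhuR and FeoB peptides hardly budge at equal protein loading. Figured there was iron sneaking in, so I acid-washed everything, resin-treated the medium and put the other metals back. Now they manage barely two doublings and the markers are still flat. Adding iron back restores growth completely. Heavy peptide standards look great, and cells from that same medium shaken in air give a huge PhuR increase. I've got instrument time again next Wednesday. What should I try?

I'd keep iron in the medium and add calprotectin, a protein that binds ferrous iron. On nitrate, omitting iron can stall growth with little starvation response, whereas calprotectin can allow both growth and induction. This varies between labs, so check it in your strain first. Your add-back shows that they're already iron limited, so more cleaning won't help. The possible explanations, likeliest first, are these:

1. They run out of energy before building the markers. Denitrification depends heavily on iron enzymes, so harsher starvation may just stop protein synthesis sooner. Calprotectin probably leaves some iron obtainable.
2. Fur stays loaded. Without oxygen, the internal ferrous pool may maintain repression even while growth is limited. Dipyridyl enters cells and may pull that pool down.
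3. Your control is already induced. Anoxia itself can raise FeoB, and iron can precipitate from the medium. Compare your existing light-to-heavy ratios with iron-replete aerobic cells, and use more iron in the control if the anoxic baseline is high.

Before Wednesday, I'd run this pilot:

1. Inoculate an iron-replete preculture at OD 0.05 into anoxic nitrate medium with 5 µM ferrous iron, your other metals and 1 mM calcium, which calprotectin needs for tight binding.
2. Split into buffer alone and 10 and 20 µM calprotectin heterodimer.
3. Take RNA and protein at about 8 hours. Track growth and nitrite, since nitrite accumulation can also stall them. Pellet in sealed tubes and freeze promptly.
4. Run qPCR for PrrF, phuR and feoB, then submit the lowest dose that induces them while viable counts still rise, to see whether the peptides follow. Check znuA and mntH2 too, since calprotectin also binds zinc and manganese.

If you can't get calprotectin in time, wash replete cells anoxically at OD 0.2 and try 100, 250 and 500 µM dipyridyl against 50 µM iron, though this may just stall them too. Take RNA at 30 to 60 minutes and protein at 2, 4 and 6 hours.

If transcripts rise but growth stops, lower the dose or try 20 to 40 mM arginine in all arms to supply some ATP without denitrification. If they stay low even with calprotectin, these may be poor markers in your conditions, which matters for interpreting your real samples.

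Bring the aerobic starved digest on Wednesday regardless. It's a sound positive control for peptide detection, though it can't define an anoxic starvation threshold.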